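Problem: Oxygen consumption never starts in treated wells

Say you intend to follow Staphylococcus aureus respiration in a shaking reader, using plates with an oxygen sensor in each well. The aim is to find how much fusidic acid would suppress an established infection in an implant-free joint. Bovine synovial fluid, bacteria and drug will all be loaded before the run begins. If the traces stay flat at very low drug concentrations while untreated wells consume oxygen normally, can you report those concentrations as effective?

**Explanation.** Those traces would describe freshly added bacteria, which makes the run a model of prophylaxis. Given a few hours in shaken synovial fluid, S. aureus forms microscopic aggregates and then visible clumps, both of which occur in infected joints. In growth assays in bovine fluid, a six-hour dosing delay typically multiplies the minimum inhibitory concentration (MIC) severalfold. If that carries over to your reader, the run understates the drug needed.

**Action.**

1. Run a drug-free pilot with your isolate, fluid lot and sensor plates, since outcomes are not uniform across labs. Shake 50 µl per well at about 10^5 colony-forming units/ml, 37°C and 200 rpm.
2. Look every hour, as clumps can show within 1–2 hours. Measure SYTO 9-stained aggregates by confocal microscopy at 2, 6 and 9 hours and overnight. If none develop, a comparison of fluid and broth is sufficient.
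3. Program dosing pauses from those measurements. Provisional settings are 6 hours for aggregates of 5–30 µm and, with less support, 9 hours for visible clumps. Early clumping calls for a restart only when you want the microscopic size.
4. At each pause, disperse spare wells by sonication at 45 kHz for 5 minutes, followed by proteinase K at 100 µg/ml for 30 minutes at 37°C. Check a Gram stain for remaining clumps, which cause undercounting, and plate for counts.
5. Add 50 µl of double-strength drug in the same fluid to undisturbed wells. Match bacterial loads across both sizes and across broth and fluid controls dosed at inoculation.
6. Record for 24 hours, then centrifuge and read the MIC. A flat oxygen trace does not prove death, so also disperse and plate to find the concentration killing 99.9% of the count at dosing.

Keep a single size for later runs of this isolate and drug if both MIC and killing match. Otherwise, report each size separately.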